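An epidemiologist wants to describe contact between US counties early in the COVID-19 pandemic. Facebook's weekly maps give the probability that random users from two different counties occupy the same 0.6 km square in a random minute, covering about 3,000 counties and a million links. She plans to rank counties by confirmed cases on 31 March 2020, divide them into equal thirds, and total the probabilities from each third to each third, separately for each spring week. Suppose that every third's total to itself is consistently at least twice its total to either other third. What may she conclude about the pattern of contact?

The links join different counties, so the very high probability of meeting someone from one's own county is excluded and cannot inflate a third's total to itself. Could simply cutting a clustered network into three groups still produce the excess?

Consider what would happen if the labels were unrelated to contact. With about 1,000 counties per group, any county's partner would be almost equally likely to fall in each third. All nine totals, counted the same way, would have essentially the same expected value, however clustered the network was. Chance could give a twofold gap if a handful of links carried most of the weight. The weights are certainly uneven, with neighbouring counties contributing heavily, but there are thousands of neighbouring pairs. A twofold excess in all three groups is therefore not a plausible product of the grouping alone.

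She may conclude that contact between counties, as measured by Facebook colocation, was assortative by case count. Counties with high counts were more strongly connected to other high-count counties, middle to middle and low to low, and this persisted through the spring. At least half of each third's total stayed within that third, compared with about a third expected under indiscriminate mixing. Nearby counties having similar case counts would be one natural way for this to arise. The result describes which counties were in contact, without establishing that the contact caused their case counts.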